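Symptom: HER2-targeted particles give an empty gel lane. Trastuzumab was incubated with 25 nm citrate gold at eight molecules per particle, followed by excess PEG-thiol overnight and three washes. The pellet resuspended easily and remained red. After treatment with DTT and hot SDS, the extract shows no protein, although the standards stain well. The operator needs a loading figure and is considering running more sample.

More sample may not help. Overnight thiol backfilling and washing can remove adsorbed antibody, even a subsaturating dose added first, probably by displacement. Remake the particles with a sulfur anchor. React trastuzumab with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at 4 °C in HEPES-buffered saline, pH 8.6. Give it two hours with bare gold at 4 °C, then backfill and wash. Expect about half to stay attached. Reports of this loss conflict, so confirm it by running linked and unmodified preparations on the same gel.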